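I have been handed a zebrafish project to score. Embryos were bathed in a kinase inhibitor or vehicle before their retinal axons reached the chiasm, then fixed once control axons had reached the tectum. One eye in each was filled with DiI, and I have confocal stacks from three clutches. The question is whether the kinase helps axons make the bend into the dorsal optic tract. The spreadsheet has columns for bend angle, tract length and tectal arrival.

What would those columns show if half the axons stopped at the bend and the rest carried on? The successful half would give me a normal angle, a normal length and dye in the tectum. With a whole eye filled, I could miss a large guidance defect without seeing one stray fiber. The sign would be a thinner tract after the bend, so I need to measure that.

First I will check the ages, since a young tract tapers while its axons are still arriving. Then I will have the files coded, orient the stacks alike and exclude poor fills. Using pilot controls, I will choose anatomical landmarks for the bend, a rule for tract edges and an end to the measuring region. That region must avoid places where the axons normally branch.

In each fish I will measure W1, the width at the bend perpendicular to the tract, and W2, the greatest width beyond it. My primary score is W2/W1, compared between treated fish and their control siblings. Above all, I must calculate it for every well-filled fish, even when the tectum is innervated. If axons reach the bend and none pass, W2 is zero. Tracts that never reach it get their own count, and angle, straying and loose bundling get separate columns.

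If the ratio falls, I will inspect both widths, because spreading at the bend also lowers it. Spreading farther on could conceal a stall. I will look for endings gathered at the bend; scattered endings would send me to a later age to test for slow growth. Since the bath reaches everything, locating the effect would take a dominant-negative construct expressed in the brain but not the eye, along with assays of local cues.

This score has support from just one turn in Xenopus, so I should confirm that it is steady in our controls. It will not tell me what fraction of axons stopped, and it could miss an entire tract turning the wrong way.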